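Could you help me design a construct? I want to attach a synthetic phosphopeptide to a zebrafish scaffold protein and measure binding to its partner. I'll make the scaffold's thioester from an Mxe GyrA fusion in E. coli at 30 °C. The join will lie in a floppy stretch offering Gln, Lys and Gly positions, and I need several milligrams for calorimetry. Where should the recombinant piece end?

Clone all three, plus a Gly substitution at the Gln position. Cleavage tables would steer you away from Gly, yet it releases fragment well, while Gln and Lys often forfeit around half through cleavage in the bacteria. That experience comes from another protein's flexible linkers, and neighboring sequence could be responsible. Labs also disagree, so check your scaffold in small cultures. Estimate surviving fusion on a gel, release with MESNA, and ligate at matched concentrations. Scale up the construct that supplies the most binding-competent, ligated scaffold per liter.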